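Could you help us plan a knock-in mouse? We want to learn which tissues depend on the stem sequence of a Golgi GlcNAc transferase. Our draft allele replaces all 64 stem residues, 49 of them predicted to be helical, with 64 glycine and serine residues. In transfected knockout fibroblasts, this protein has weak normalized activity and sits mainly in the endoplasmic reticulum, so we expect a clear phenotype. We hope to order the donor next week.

Choose the linker in cells before ordering that donor. Your replacement has much greater reach than the helical stem, and excess length alone might explain its retention and weak activity. You could spend a year characterizing a linker artifact.

1. Build versions with about 5 and 36 residues to accompany the 64. The middle value comes from (1.5 × 49 helical residues ÷ 3.5) + 15 remaining residues. This is only an unvalidated estimate, but a roughly half-length linker can work where both extremes fail.

2. Compare all three with wild type for cellular glycosylation, activity per unit of enzyme and Golgi localization.

3. Base your decision on the strongest performer. If it rescues completely, the fibroblast defect did not demonstrate a sequence requirement for activity. If rescue is partial, test neighboring lengths.

4. Check that construct at endogenous expression, where rescue may weaken. Measure turnover by cycloheximide chase and assembly by co-immunoprecipitation, since either could cause a phenotype despite normal activity.

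5. Put the best replacement into the donor if the mouse still addresses your question.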